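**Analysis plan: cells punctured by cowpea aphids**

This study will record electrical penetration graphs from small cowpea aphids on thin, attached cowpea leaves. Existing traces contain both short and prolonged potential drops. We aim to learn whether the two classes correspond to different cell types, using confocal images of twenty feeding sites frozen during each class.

Liquid nitrogen will be poured on the upper leaf surface while the aphid hangs from the lower one. Direct pouring is excluded because it tends to displace the insect and remove the stylets on which cell identification depends. Leaf and tether will share a rotatable mount, and recording will continue throughout.

Leaves will immediately receive powdered dry ice, then spend at least two days in 95% ethanol at −78.5 °C and at least one at −20 °C. After gradual warming, all will be searched for stylets, whether or not a body remains. Those with stylets will be dissected from above and stained.

A specimen qualifies if its waveform persisted until freezing and its tips are visible. We will report cell type proportions for each class, listing uncertain identifications and losses separately.

Assuming that one third to one half retain stylets, we will schedule at least 40 to 60 freezes per class, with a reserve for dissection damage. Support for this pouring direction is limited to practical experience on melon, so a pilot will assess retention and preservation and set the final number.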